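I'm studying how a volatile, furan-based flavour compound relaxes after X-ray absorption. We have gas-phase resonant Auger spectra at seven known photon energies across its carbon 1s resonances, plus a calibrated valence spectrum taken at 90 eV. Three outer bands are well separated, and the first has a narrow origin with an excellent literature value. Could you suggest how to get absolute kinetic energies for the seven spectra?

Let the stability of each band's shape decide your reference. That narrow origin is ideal for the 90 eV spectrum, but on resonance the nuclei move before the core hole decays, redistributing vibrational intensity. The origin may become unrecognisable. Anchoring on an excited level instead would make your kinetic energies one to a few tenths of an eV too high.

Match the resolutions, then lay each of the three bands over its direct counterpart at all seven energies, letting height and offset float. Choose the band that changes least and keeps a measurable, recognisable peak, even if it is broader than the first.

Read that same peak's binding energy, BE_ref, from the direct spectrum. Measure its position, KE_ref, in each resonant spectrum and add Δ = (hν − BE_ref) − KE_ref to the whole axis.

At fixed analyser settings, a Δ that tracks the absorption profile suggests a moving reference. Include residual shape changes and the precision of BE_ref in your error bars. If all three bands distort, use a calibrant gas at identical settings.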